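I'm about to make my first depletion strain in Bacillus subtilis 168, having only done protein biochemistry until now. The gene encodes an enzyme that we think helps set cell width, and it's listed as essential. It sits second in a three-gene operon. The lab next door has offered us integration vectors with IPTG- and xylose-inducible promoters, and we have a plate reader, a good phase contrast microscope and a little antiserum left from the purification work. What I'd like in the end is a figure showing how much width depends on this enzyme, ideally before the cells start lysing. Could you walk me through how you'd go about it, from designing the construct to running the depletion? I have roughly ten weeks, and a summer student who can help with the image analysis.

I'd put an inducible copy at amyE, then delete the native gene in frame to preserve downstream expression.

1. In weeks 1 to 2, clone the gene with a good ribosome binding site under IPTG-inducible Pspank. Transform linearised plasmid and confirm integration by PCR and starch plates. Build a xylose version alongside, in case Pspank leaks too much.
2. In weeks 3 to 5, make a markerless deletion with pMiniMAD or similar, keeping inducer present and sparing the third gene's ribosome binding site. Sequence and freeze two isolates promptly, since suppressors arise.
3. In week 6, titrate IPTG from 0 to 1 mM. Choose the lowest dose matching wild-type 168 in width, growth and protein level. Width matters most, since cells that grow normally may already be misshapen, making depletion understate the enzyme's role. If no dose restores width, add back the gene under its operon's promoter to test whether the promoter change is responsible.
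4. In weeks 7 to 8, wash exponential cells twice in warm LB and dilute to OD600 0.01, with and without IPTG. Sample every 30 minutes for about five hours, diluting to stay below 0.4. Image on agarose pads, and save antiserum for key times.
5. Finish by plotting width against time and remaining protein for three independent runs, including wild type. Your student can measure 200 cells per sample in MicrobeJ.

Find when lysis starts with a plate reader pilot. Adding 20 mM magnesium can delay it, but may also mask the width change.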